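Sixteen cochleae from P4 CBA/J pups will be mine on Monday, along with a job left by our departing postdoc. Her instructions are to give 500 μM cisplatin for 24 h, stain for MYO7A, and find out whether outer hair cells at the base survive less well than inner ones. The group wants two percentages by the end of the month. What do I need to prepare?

The counting rule matters most, so I will settle it first. A day at this dose all but removes MYO7A staining in neonatal mouse explants, while nearly every basal hair cell stays put. If I count positive cells, I will be comparing how well two cell types stain and calling it survival. I need phalloidin to find each cell and an intact nucleus to accept it, even when the antibody channel looks blank.

I can split the organs into four sets of four. One treated set and one untreated set get fixed at 24 h. The other two get an additional 24 h in drug-free medium, where I expect the treated cells to persist and regain almost all their staining.

For the bench, I need 25 min in 3% formaldehyde, then an hour of blocking in PBS with 1% BSA, 3% donkey serum and 0.2% saponin. The primaries go on overnight, MYO7A at 1:100 and cleaved caspase-3 at 1:200. Next day I add secondaries at 1:100 together with 0.25 μM phalloidin for 1–3 h, and finish with Hoechst.

At the confocal I want stacks deep enough to take in the nuclei and supporting cells, plus MYO7A at high gain. I will mark off 100 μm of basal turn per organ and tally the inner row and outer rows separately. Bright caspase-3 should not alarm me, because supporting cells are strongly positive at 500 μM. Side views will tell me which layer it is in. The hair cells themselves should be negative, with normal nuclei.

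I expect both percentages to be high. For each cell type, I will divide the treated phalloidin-and-nucleus count by its time-matched control, multiply by 100, and give the group those two numbers from the 24 h sets.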